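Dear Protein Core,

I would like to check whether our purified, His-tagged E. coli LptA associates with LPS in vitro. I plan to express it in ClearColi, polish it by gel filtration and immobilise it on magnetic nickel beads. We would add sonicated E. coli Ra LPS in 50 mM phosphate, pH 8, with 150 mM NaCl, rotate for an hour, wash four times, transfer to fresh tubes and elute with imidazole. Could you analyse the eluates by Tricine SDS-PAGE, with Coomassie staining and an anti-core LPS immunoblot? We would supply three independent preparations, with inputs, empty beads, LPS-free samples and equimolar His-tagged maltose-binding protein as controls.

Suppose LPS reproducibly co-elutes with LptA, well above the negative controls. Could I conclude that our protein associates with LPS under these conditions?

We need to ask how LPS could arrive in the eluate other than by riding on LptA. The first opportunity is expression, since LptA can pick up lipid from its host. ClearColi makes lipid IVA without the core sugars, so anything carried through purification should be invisible to an anti-core antibody, and the LPS-free samples check this directly. Residual lipid IVA might occupy some binding sites, but that would weaken a positive result rather than create one.

Next we add Ra LPS, which has the complete core needed for detection. Even after sonication it forms aggregates, which could settle with beads in a centrifuge, but magnetic collection largely avoids that route. Its phosphates could bind immobilised nickel, and its acyl chains could stick to beads or plastic. Empty beads measure the bead contribution, while moving to fresh tubes leaves wall-bound material behind. His-tagged maltose-binding protein shows whether the tag or an ordinary protein coating is enough to retain LPS. Clumps of misfolded LptA might trap lipid, but gel filtration makes that unlikely, and LptA's natural tendency to oligomerise does not undermine an association.

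Four washes could strip away weakly bound LPS, but again that works against the result you describe. Imidazole then releases the protein and its cargo, and SDS separates them. Ra LPS should run well below LptA on a Tricine gel, with the input confirming its position and transfer. Antibody cross-reaction with the protein would appear in the LPS-free lane, and Coomassie staining tells us whether comparable amounts of LptA and control protein were recovered. We cannot tell whether LptA holds single molecules or small aggregates, so affinity and stoichiometry remain open, but your claim depends on neither.

I would go ahead as planned. If LPS reproducibly co-elutes well above these controls, the risk of a misleading positive is low, and I am confident you could conclude that your LptA associates with Ra LPS under these conditions.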